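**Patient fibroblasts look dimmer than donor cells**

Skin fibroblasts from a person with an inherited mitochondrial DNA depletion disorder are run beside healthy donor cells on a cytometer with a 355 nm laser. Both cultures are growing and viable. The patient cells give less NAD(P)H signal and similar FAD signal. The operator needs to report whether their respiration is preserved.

**Possible cause:** Unlike acute blockade, chronic defects can raise FAD/(NAD(P)H+FAD), so a high value cannot establish healthy respiration. Activated mouse B cells with defective mitochondrial DNA replication do this by retaining near-resting NAD(P)H.

**Action:** Hold quiescent and growing cells from both donors in glucose-free and glucose-containing media for 45–60 minutes. Record baselines, add oligomycin (titrate around 10 µM), and reread until stable. Suspect impairment if NAD(P)H rises in controls but hardly moves in patient cells.

**Limit:** Evidence across laboratories is inconsistent, and fibroblasts may shift either way. Verify with oxygen consumption.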